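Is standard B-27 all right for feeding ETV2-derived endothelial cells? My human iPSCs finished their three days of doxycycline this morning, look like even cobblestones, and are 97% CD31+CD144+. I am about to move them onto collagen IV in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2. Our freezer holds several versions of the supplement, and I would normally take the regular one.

Yes, use the regular one. Its insulin is a concern during ETV2 induction, when it can reduce purity and a dense monolayer in plain DMEM/F12 is the better starting point. Your cells have finished that stage and are already 97% double-positive. They now need to multiply, and insulin is acceptable during expansion. Replate at about 30,000 cells/cm² in the medium you describe. Labs have had mixed results with these media, so repeat the staining on day 5 to confirm that purity holds.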